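# Locating tagged nucleolar proteins in Xenopus oocytes and embryos

## Oocytes can miss true residents

When you inject mRNA for fluorescent fusions into stage V–VI Xenopus laevis oocytes, expect dyskerin (Dkc1) and Nop10 to reach the nucleus without detectably accumulating in nucleoli. Their box H/ACA partners, Gar1 and Nhp2, do accumulate, so one subunit's success does not predict another's. Expect Dkc1 to accumulate in embryo nucleoli, and use embryos for it. The oocyte failures and the embryo success rest on bench experience.

Oocyte nucleoli might hold a limited number of complexes in which Dkc1 and Nop10 exchange slowly, but this has not been shown. The fusions might instead fail to assemble. If the tag is responsible, switching to embryos may not help Nop10.

It is not established whether Nop10 accumulates in embryos, or whether moving the tag or co-expressing partners helps in oocytes. Many other fusions, including fibrillarin, nucleophosmin and nucleolin, join oocyte nucleoli, and oocytes are a good system for them.

## Injection and nuclear background

For oocytes, a workable method is to inject 10 nL of mRNA at 100 ng/μL, wait 24–72 hours, and isolate nuclei in oocyte Ringer's solution (OR2). If nucleoplasmic fluorescence obscures nucleoli, soak the nuclei in OR2 for 20 minutes to release soluble protein. This reduces background, but is not a known rescue for Dkc1 or Nop10.

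For embryos, general practice suggests starting with 100–500 pg at the one- or two-cell stage and imaging after gastrulation.

## Checking a full-length fusion

Inject one mRNA batch into oocytes and embryos with a fibrillarin marker. Image oocyte nuclei before and after soaking. If oocyte nucleoli show enrichment, use oocytes. If only embryos do, use embryos. If neither does, blot for intact protein, then try moving or shrinking the tag.

## Choosing a system

If you cannot compare, use embryos for Dkc1, try embryos first for Nop10, and try oocytes first for other proteins. Do not rule out nucleolar residence from a negative oocyte result alone, and map targeting regions only in a system where the full-length fusion accumulates.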